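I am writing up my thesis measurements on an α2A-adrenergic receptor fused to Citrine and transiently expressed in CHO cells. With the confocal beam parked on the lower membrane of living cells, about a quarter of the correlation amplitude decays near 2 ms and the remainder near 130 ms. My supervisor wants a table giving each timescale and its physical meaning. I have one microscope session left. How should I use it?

Spend it finding out whether the 2 ms decay depends on observation volume. It is too quick for lateral receptor motion, which makes blinking tempting. However, your beam also excites receptors on membranes inside the cell, and mislabeling their movement would add them to your surface population.

Record the same cells at your normal pinhole diameter and at twice that, keeping power constant and calibrating both settings. Transit takes longer in the larger volume, whereas blinking keeps nearly the same timing. Then refocus slightly into the cytoplasm, where an internal pool should gain amplitude.

Analyze the curves as G = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)A + fB] + G∞. Here A = (1 + τ/τslow)⁻¹ describes the surface, and B = (1 + τ/τfast)⁻¹/√(1 + τ/(s²τfast)) describes the interior. Fix s to the measured axial-to-lateral ratio, and restrict τT to microseconds, beginning around 6 µs.

If τfast grows, list photophysics, fast intracellular diffusion, and lateral membrane diffusion. If it does not, enter the 2 ms process as photophysics. Present f as an amplitude fraction, and leave the carrier unnamed, because vesicles have only been inferred.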